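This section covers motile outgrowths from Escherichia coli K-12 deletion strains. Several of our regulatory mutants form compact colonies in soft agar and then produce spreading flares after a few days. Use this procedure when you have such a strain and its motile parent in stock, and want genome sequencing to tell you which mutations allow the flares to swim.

1. Plate independent wild-type colonies alongside the mutant and purify their edges identically, because soft agar can select mutations even in good swimmers.
2. Sequence both sets of isolates and both parents, so that inherited variants can be subtracted.
3. Flag genes hit in both backgrounds, because even a gene altered in every flare may reflect adaptation to the plate.
4. Group mutant-only changes by pathway, because suppressors may hit a different gene each time.
5. Rebuild candidates with and without flagged changes, because this comparison has limited validation and shared mutations may contribute.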